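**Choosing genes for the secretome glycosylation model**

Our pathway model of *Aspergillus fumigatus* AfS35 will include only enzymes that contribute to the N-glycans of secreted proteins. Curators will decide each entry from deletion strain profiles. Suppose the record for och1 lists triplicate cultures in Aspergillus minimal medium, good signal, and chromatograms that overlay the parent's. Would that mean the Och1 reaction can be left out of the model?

The telling detail is that every culture used minimal medium, where even the parent lacks Och1-dependent glycans. It does make them in Sabouraud broth, so dropping the reaction would remove a real part of the pathway.

1. Request both strains in Sabouraud and minimal medium, grown for three days at 37 °C, because this exposes a hidden difference. Specify the working recipe: 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, pH 5.6.
2. Require equal amounts of secreted protein and an uninoculated broth blank, so that loading and background aren't mistaken for biology.
3. Include the mutant complemented from the constitutive *gpdA* promoter, which tests what strongly expressed Och1 can do. Peaks confined to this strain don't establish native activity.
4. Accept peaks found in the parent and complemented strain but in neither mutant nor blank, since that pattern ties them to the gene.
5. Keep the entry open until those profiles arrive, because the present record cannot settle it. Then enter the reaction with the medium that supports it.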